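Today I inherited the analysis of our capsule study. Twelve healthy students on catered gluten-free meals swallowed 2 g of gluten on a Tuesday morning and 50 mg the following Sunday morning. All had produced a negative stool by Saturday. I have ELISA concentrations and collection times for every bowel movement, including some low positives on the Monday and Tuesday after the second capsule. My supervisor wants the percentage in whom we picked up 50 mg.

My instinct is to count those positives, but first I should time them from both capsules. They came one to two days after 50 mg, inside its window of 0.5–3 days. They also came six to seven days after 2 g, whose window runs from 0.5 to at least 8 days.

Do the negatives rescue me? They do not, because a gram dose can disappear from stool for days and then show up again. The low concentrations cannot help either, since late shedding and a fresh small dose give similar readings.

I will mark these students "indeterminate, possible carryover" and report the rate with them counted as detected and as undetected. The second figure will be zero, because everyone's windows overlap. I must tell my supervisor that the timing fits 50 mg but this design cannot isolate it.

For a repeat, I will propose 50 mg first and 2 g four days later. Evidence on how often rebounds happen is thin, so measuring that would take a group given only 2 g, with our sampling times and negative-stool requirement.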